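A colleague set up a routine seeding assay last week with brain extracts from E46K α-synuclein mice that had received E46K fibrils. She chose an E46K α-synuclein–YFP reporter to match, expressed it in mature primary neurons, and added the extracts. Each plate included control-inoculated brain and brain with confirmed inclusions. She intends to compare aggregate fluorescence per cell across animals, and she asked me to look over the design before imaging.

A matching reporter can miss these seeds in rapidly dividing cells such as HEK293T, possibly because division outpaces slow aggregate growth. There I would recommend full-length E46K,A53T to speed aggregation. Her reporter is in neurons, however, which do not divide, so aggregates cannot be diluted that way. Her choice is reasonable, and I see no reason to rebuild it. She should image as planned, divide total aggregate fluorescence by cell count, and compare with control-inoculated brain. Evidence on reporter choice in neurons is thin, but her known-positive wells already provide the usual check.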